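A sensor designer would naturally assume that the right address tag will send a protein into mitochondria. Yet one sensor for the metabolite NADPH, correctly tagged and functional in a tube, fails to collect there unless its flexible linker is shortened. Nobody knows why.

Users of the RNA-cutting enzyme Cas13 meet something similar. They send it to the cytoplasm, but its guide RNAs, made the customary way, stay largely nuclear, and good guides look bad. Both tools are present but out of position.

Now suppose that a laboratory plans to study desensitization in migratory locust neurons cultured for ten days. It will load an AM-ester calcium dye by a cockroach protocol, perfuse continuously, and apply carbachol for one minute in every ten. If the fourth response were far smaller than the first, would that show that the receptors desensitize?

Like sensor and guide, the dye counts only in one compartment, here the cytosol, and a shortage there reads as low activity. Unlike them, it can arrive and then leave. Cultured locust neurons quickly shut away and discharge several common AM dyes, so unchanged calcium rises can yield ever smaller signals. Correcting for drift won't recover them.

The laboratory should start with Cal-520 AM, which suits these cells, using 8 µM for 90 minutes at 30 °C. It should then force calcium in with the ionophore calcimycin, at 5 µM, treating separate dishes at the times of the first and fourth pulses. Desensitization becomes a reasonable reading only if those responses are both strong and comparable.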